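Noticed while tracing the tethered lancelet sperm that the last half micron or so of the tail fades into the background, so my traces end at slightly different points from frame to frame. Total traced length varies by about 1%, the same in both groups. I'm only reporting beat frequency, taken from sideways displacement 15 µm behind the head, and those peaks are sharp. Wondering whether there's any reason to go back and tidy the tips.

No, leave the tips as they are. Your frequency comes from the timing of the sideways movement 15 µm behind the head, so it doesn't depend on where the trace ends. The sharp peaks show that you have a clean signal, and a 1% variation in length is about what you'd expect from losing half a micron. The flagellum narrows at its end, so some fading there is normal.

The endpoint would only enter into it if your software placed the measuring point at a fraction of the traced length. Even then, the point would shift by only about 0.15 µm, adding a little noise without moving the frequency peak.

Tips would matter if you later wanted exact flagellar length or curvature at the very end, so keep the raw movies. For now, carry on with the analysis and state in the methods that frequency was measured from lateral displacement 15 µm behind the head.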